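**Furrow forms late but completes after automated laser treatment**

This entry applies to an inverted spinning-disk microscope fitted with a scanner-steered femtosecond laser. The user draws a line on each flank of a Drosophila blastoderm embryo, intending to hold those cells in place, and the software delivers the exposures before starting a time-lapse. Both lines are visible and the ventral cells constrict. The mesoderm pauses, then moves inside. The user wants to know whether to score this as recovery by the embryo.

**Likely cause.** At least one line may have detached because it was written too deep. Laser anchoring lasts through invagination when the focus lies at the junction of the epithelium and vitelline membrane. At 2–5 μm into the tissue, it gives initial resistance followed by release and more normal movement. A line scanned in one plane can easily leave that junction because the egg is curved. A visible mark does not establish attachment.

**Diagnosis.** Reslice the complete recording into kymographs perpendicular to each line. A held line keeps its position, whereas a released line starts traveling ventrally. Examine both, because one release can allow late invagination. The first frames are uninformative, since even untreated flanks are nearly motionless then.

**Remedy.**

1. Correct the focal position before touching the power. Locate the outermost apical surface, directly against the membrane.
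2. Set that position separately along the line. If the software allows only one plane, use short segments and refocus between them.
3. Calibrate the dose for your optics. The reference settings are 1,030 nm, 50 MHz, 40 ms per exposure and about 200 mW at the filled back aperture of a 1.1 NA water objective. Avoid ablation presets, which use more power for less time.
4. Run the lines along the anterior–posterior direction. A 150 μm row normally needs about 12–20 seconds.
5. Keep them mid-lateral or ventrolateral. Within roughly 45° of the dorsal midline, even secure lines generally allow internalization.
6. Repeat the diagnosis on every embryo, as tension can also tear tissue from the treated site. Two secure lines should permit constriction but prevent internalization between them.

**Existing data.** Treat a line as stationary until its observed release, then drop the constraint or truncate the analysis. Do not score subsequent invagination as recovery under restraint.

**Caution.** This depth guidance comes from experience and cannot predict how often or when lines will fail.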